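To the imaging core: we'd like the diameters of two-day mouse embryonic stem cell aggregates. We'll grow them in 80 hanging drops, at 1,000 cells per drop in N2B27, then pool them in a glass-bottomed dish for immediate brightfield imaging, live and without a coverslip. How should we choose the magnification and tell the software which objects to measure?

Shrinkage and flattening are the usual concerns with diameters, but your samples will be neither fixed nor compressed. The harder matter is that detection settings require an advance idea of what a real object looks like. If that idea comes from different growth conditions, the filter removes whatever disagrees with it, and the data appear to confirm it.

The obvious template here would be 80 large spheres, one per drop, as in serum with LIF. A cutoff built around those would discard small aggregates and exaggerate both size and uniformity. For reasons unknown, N2B27 drops at your cell number typically contain multiple aggregates of varying size, even though the same medium gives just one in a round-bottomed well.

There is no dependable figure for how many, so please photograph about ten intact drops shortly before pooling. We'll choose magnification, field count and debris cutoff from those pictures, keeping the small aggregates in. The pooled count should be near 80 times the mean number per drop times the fraction recovered. If it falls far short, we'll look for loss, fusion or an excessive cutoff, even if it comes to exactly 80. Plan to report counts per drop and the whole diameter distribution.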